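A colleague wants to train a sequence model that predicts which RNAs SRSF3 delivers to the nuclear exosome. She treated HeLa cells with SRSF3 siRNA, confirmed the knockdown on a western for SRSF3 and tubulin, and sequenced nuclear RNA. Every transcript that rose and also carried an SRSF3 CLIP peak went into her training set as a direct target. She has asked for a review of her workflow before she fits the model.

Transcripts can rise in these cells because they have lost bound SRSF3, or because SRSF3 knockdown in HeLa also lowers RBM7, ZCCHC8 and MTR4, which form the exosome adaptor NEXT. A CLIP peak cannot separate these routes, so her model might learn to recognize NEXT substrates that happen to bind SRSF3.

Before fitting anything, she should reblot her lysates for SRSF3, all three NEXT subunits, RRP40 and tubulin, quantifying against diluted control lysate. She should also measure promoter upstream transcripts, which are known NEXT substrates, with RRP40 knockdown as a positive control. If they rise after SRSF3 depletion, she should suspect generally impaired decay.

If NEXT has fallen, or remains unmeasured, her labels can claim only that these RNAs respond to SRSF3 loss, directly or indirectly. To support direct targeting, she can mutate the binding sites in representative transcripts and measure decay in undepleted cells, following both nuclear and cytoplasmic RNA because SRSF3 also aids export. Training should wait, since the model will inherit any error in its labels.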